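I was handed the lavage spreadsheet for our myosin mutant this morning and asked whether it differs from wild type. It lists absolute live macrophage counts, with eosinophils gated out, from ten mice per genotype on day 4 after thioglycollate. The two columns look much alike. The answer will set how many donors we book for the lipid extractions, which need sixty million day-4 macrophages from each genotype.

The usual approach is to compare the day-4 counts, and its weakness is that equal totals can conceal a motility defect, perhaps because reduced entry is balanced by reduced exit. That matters when someone uses the totals to claim that cells migrate normally. For that claim I would want a four-hour LPS versus PBS exit test, plus transwells however the counts came out.

Here, though, the answer goes into a donor booking. We need to know how many cells can be recovered on day 4, and that is exactly what was measured. Whatever rates of arrival and departure produced those cells, the yield in the tube is the same. Extra migration experiments would use animals without changing the booking.

I'll compare log counts between genotypes and report the ratio of geometric means with its confidence interval. Then I'll divide sixty million by a conservative per-mouse yield for each genotype, round up, and allow for an occasional poor lavage. I'll label the result "day-4 macrophage yield" and send it over today.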